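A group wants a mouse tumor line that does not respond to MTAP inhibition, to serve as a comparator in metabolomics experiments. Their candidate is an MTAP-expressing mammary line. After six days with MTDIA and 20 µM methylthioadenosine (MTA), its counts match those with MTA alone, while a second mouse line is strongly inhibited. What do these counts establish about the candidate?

In a simple model, controls grow as N₀exp(kt). Dose c lowers the growth rate by d(c), but only after a lag L, possibly while increased MTAP buffers MTA accumulation.

The treated-to-control ratio R therefore equals 1 until L. Afterward,

R = exp[−d(c)(t − L)].

Setting R = 0.5 shows that the IC50 satisfies

d(c) = ln 2/(t − L).

Before L, no dose halves the count. Beyond L, progressively smaller doses suffice. A flat sixth day is thus compatible with a nanomolar IC50 on the twelfth. Because each line has its own lag, the second line cannot settle the question.

The experiment must therefore extend t to at least 12 days. Since MTA diffuses out of cells, cross doses from 1 nM upward with 0, 10 and 20 µM MTA, replenishing everything every 48 hours. To maintain k, replate at each four-day count. Calculate R against matching MTA-only cultures, correcting for discarded cells.

Lags in mouse cells are uncertain, so continue while the IC50 falls. The candidate qualifies only if R stays near 1 throughout.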